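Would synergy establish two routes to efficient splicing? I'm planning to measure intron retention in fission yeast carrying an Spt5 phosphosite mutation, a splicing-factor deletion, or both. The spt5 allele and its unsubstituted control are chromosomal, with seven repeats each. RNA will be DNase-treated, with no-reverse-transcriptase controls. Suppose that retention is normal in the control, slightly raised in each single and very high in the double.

Best answer: Genomic DNA can mimic retained introns, but your DNase step and controls cover that.

The inference is weaker where it treats a reduced scaffold as wild type. A reduction can be silent until several defects coincide, and then amplify a combination that the intact structure would buffer.

Spt5 normally has eighteen repeats, so your high retention might depend on the missing eleven, and you could be proposing a second route that doesn't exist. Shortening has this effect with a Prf1 mutant in reporter silencing; for splicing it needs checking.

You would have shown a triple-mutant phenotype. Neither your normal control nor agreement between long and short phosphosite singles rules out a contribution from length. Get all eighteen repeats synthesised with the substitution, insert them at the endogenous locus, and test all eight length, site and factor combinations. Separate routes become plausible, though still unproven, if synergy persists in the eighteen-repeat double, so assign nothing before testing it.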